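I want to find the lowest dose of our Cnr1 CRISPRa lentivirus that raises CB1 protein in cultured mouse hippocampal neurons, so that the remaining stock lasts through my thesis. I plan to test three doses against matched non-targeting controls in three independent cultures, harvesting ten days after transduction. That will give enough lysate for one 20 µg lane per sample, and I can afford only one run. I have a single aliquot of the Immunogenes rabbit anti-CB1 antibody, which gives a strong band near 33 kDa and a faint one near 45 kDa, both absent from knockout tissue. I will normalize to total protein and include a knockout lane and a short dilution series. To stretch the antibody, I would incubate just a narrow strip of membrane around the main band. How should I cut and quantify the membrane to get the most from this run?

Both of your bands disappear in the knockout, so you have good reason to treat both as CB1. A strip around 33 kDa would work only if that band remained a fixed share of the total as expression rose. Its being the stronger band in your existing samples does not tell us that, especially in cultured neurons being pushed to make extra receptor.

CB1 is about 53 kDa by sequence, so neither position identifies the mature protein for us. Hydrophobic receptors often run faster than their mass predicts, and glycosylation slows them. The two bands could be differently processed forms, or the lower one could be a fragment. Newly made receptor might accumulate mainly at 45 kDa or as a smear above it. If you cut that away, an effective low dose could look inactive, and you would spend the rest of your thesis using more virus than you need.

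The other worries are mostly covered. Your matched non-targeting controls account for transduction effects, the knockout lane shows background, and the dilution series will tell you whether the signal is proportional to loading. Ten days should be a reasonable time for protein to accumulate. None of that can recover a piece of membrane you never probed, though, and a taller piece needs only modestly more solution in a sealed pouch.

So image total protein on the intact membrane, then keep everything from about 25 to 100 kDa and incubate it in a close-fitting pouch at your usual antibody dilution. The same concern applies to how you quantify it. If only the faint band responds, would a combined signal show it? Suppose that band starts at a fifth of the total and doubles. The sum rises by just 20%, which could disappear in the variation among three cultures, and you would again reject a dose that works.

So measure the 33 and 45 kDa bands separately and keep them separate through the analysis. Subtract background, normalize to total protein, and express each against the same band in its matched control. Take short and long exposures, so that each band is read where your dilution series is linear and saturation cannot make the strong one look constant.

A rise at 45 kDa alone is a possibility to check, since labs do not all find the same pattern. See which band increases consistently across the doses, report both, and take the lowest dose that clearly raises the responding band in all three cultures.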